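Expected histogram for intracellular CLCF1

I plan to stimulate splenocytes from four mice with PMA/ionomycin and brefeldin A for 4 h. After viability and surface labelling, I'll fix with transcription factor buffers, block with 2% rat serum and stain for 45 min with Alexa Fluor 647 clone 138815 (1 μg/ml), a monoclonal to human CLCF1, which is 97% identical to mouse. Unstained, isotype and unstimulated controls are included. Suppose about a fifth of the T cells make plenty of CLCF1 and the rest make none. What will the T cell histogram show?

The antibody was raised against human CLCF1, and a monoclonal depends on one epitope. However, 97% identity means only about six or seven differences across the protein, and one would have to alter an important contact residue to abolish binding. Recognition of mouse CLCF1 is therefore likely.

Expect two populations among the live, stimulated T cells. About 80% should form a main peak near the isotype control, and about 20% should form a smaller, brighter Alexa Fluor 647 peak, because brefeldin A retains the cytokine inside the producing cells. The size of the gap will depend on staining brightness. Unstimulated cells should show fewer positives if production depends on activation.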